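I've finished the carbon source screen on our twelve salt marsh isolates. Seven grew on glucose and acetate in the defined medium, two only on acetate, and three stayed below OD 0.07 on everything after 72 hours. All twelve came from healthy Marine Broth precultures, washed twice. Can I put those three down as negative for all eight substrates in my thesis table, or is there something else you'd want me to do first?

I wouldn't call them negative yet. Those three haven't grown on anything in your defined medium, so you can't distinguish failure to use the substrates from a problem with the base. The likeliest explanation is a vitamin or amino acid requirement, which is common in marine isolates and would be hidden in Marine Broth.

One more run should settle it. Wash the cells in sterile artificial seawater, since a low salt wash can damage them, and inoculate these in triplicate at about OD 0.02:

1. Use Marine Broth to confirm that the cells survive washing.
2. Use the base with 0.1% yeast extract and 0.2% peptone. Failure here, with growth in Marine Broth, points to the salts, buffer or pH. In that case, include 5% and 8% NaCl in your next tests. Halomonas can need more NaCl in LB than in Marine Broth, though that may not hold for your isolates or base.
3. Use the base with glucose, acetate and a standard vitamin mix containing B12, biotin and thiamine. Growth indicates a vitamin requirement.
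4. Repeat the third condition with 0.01% casamino acids to test for an amino acid requirement.

Pair the last two with controls containing the supplements but no test substrate, and include one of your seven good growers. Also repeat the original conditions and read everything at 3, 7 and 14 days, because 72 hours is short for slow isolates. If you use microplates, keep them in a humid box, and check for clumps or wall growth that the OD would miss.

If a supplement rescues them, rerun all eight substrates with it, ideally for all twelve isolates so the table is comparable. If only the first two conditions work, rescreen with 0.01% yeast extract and score against a matching control without substrate. No increase over that control is then a defensible negative.

Should the table be due before you can do this, enter them as ND (not determined), with the footnote "No growth in the defined medium on any substrate tested (OD below 0.07 after 72 h)."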